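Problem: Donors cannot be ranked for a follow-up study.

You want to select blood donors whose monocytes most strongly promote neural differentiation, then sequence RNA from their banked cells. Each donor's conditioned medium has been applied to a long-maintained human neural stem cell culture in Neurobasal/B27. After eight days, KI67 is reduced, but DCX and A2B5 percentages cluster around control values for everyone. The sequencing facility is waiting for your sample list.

Most people would first rank donors by the tiny marker differences, or substitute KI67. The former may rank noise, and the latter measures a different response. Proliferation can fall while Neurobasal/B27 conceals differentiation, and an extensively passaged culture may have lost its A2B5 response altogether.

To resolve this, postpone the list and take these steps.

1. Return to cells below passage 10 in KnockOut DMEM/F-12 containing 2% B27. Keep a parallel Neurobasal/B27 arm, and put a known inducer in each.

2. Apply the same serum-free supernatants to both at 5%, 12.5% and 25% for eight days, with equally incubated cell-free controls at every dose.

3. Model each marker as percent positive ~ conditioning × basal medium × dose + (1 | experiment) + (1 | donor), and inspect the interactions.

4. Rank donors by reproducible increases over matched controls in a responsive base.

If only the inducer works in both media, these markers offer no basis for ranking. Support for these settings comes from one line, so let your controls confirm the choice.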